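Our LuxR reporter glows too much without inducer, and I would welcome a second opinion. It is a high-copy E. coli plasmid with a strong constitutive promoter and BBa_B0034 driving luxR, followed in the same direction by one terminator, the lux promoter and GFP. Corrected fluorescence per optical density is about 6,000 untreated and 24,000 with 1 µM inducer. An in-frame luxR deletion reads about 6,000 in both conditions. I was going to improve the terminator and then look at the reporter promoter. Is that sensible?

Yes, go ahead. Strongly expressed LuxR-type activators can cause leak by activating without ligand, and very weak translation is then a good remedy. In that case, though, removing the activator removes the background. Your deletion is just as bright as the untreated sensor, so this leak comes from elsewhere, and weakening LuxR translation would leave it in place.

1. Test for readthrough. In the deletion plasmid, remove the lux promoter while keeping GFP and its ribosome-binding site. Continued fluorescence points to transcription arriving from upstream. A dark result points to basal activity of the lux promoter.
2. If transcription comes from upstream, install a strong double terminator before the lux promoter, or turn the luxR cassette to face away from GFP. Avoid repeating terminators already on the plasmid, since repeats encourage recombination.
3. If the promoter is responsible, check the cloned fragment for unintended promoters and try variants with lower basal activity, preserving the LuxR binding site. Both sources may contribute, so you may need both repairs.
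4. Hold LuxR and GFP translation constant. Measure each new construct beside the original over a full inducer series, with replicate cultures and a nonfluorescent control.
5. Fit the corrected signal to S = b + (a − b)c^h/(EC50^h + c^h), where b is baseline, a is plateau, c is concentration, EC50 is the half-maximal concentration and h is the Hill coefficient. Look at a as well as b, because a quieter promoter may also be weaker when induced.
6. Select the best S(1 µM)/b with adequate brightness. Confirm that the baseline is distinguishable from autofluorescence and that 1 µM is at least EC50 × 19^(1/h), the dose giving 95% of the response.

Finally, repeat the deletion control in the repaired plasmid to learn where any remaining background originates.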